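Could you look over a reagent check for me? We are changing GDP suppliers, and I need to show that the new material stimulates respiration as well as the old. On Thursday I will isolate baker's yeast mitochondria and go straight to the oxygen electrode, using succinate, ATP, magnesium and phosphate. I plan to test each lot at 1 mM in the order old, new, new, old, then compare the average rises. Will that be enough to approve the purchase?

That schedule could make identical lots look threefold different. A fresh preparation's opening GDP response can be roughly five times its later ones, and no ordering cancels that.

Run the old lot once and record it separately. From 15–30 minutes later, repeat it until two successive rises above baseline match within your normal scatter. Now start your balanced comparison, with enough repeats for a rise of only about 25%. End with the old lot to verify stability. This behavior is documented in just one laboratory, so let those repeats show whether your mitochondria share it.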